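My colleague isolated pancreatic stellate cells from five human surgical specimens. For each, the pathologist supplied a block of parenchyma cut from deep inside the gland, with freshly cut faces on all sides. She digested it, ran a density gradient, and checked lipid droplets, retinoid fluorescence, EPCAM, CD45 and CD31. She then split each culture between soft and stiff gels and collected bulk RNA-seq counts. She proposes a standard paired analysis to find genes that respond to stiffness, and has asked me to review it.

A gradient band collects whichever cells in a digest have the right buoyancy, and bulk sequencing adds together the RNA of those that grow. What the counts represent therefore depends on what tissue entered the tube.

When a whole mouse pancreas is digested, its mesothelial covering goes in too. Those cells can end up as roughly a third of the preparation without upsetting the droplet, retinoid or exclusion checks, although that figure is uncertain. Such preparations call for measuring Msln, Upk1b and GPM6A against fibroblast markers, followed by SCA1 sorting where needed.

Her blocks came from deep in the gland and were cut on every side. They included no outer surface, so there was no mesothelial layer to release. No additional purification is called for, and the mouse gate would not transfer anyway, since SCA1 has no direct human ortholog. She should proceed as proposed:

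1. Assemble raw counts for the ten libraries, with a table giving donor and gel for each.
2. Review sequencing depth and mapping rates, and use a principal component plot to look for swapped or failed samples.
3. Filter out weakly expressed genes, for example by keeping those with at least ten counts in at least five libraries.
4. Fit the design ~ donor + stiffness in DESeq2, with soft gel as the reference. This compares each culture with itself and absorbs baseline differences between patients.
5. Test the stiffness term, apply the Benjamini-Hochberg correction, and report log2 fold changes for genes passing a false discovery rate chosen beforehand, such as 5%.
6. Plot the leading genes as paired values to see whether donors agree in direction.
7. Describe the tissue sampling, marker checks and time in culture in the methods.

My recommendation is to approve the analysis. She can read the results as the response of her cultured stellate cells to stiffness.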